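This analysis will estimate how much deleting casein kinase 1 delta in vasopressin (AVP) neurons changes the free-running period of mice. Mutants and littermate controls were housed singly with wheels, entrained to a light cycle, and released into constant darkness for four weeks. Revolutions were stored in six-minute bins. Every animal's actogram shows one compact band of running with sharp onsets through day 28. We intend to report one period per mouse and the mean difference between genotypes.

We will run a chi-square periodogram on each animal's full record in darkness and take the highest significant circadian peak as its period. A line fitted through activity onsets will serve as a check. Genotypes will be compared with the mouse as the unit, and the difference reported with its 95% confidence interval.

A single estimate can mislead when a weak rhythm fades during recording. Mice lacking Bmal1 in AVP neurons, for example, usually retain a faint home-cage rhythm but tend to lose rhythmic running after 10–20 days in darkness, so their early cycles can carry a whole-record test. Laboratories differ on that outcome, and anyone reusing this plan should inspect the end of their own actograms.

Our animals all have compact activity and sharp onsets through the last day, so there is no late loss for pooling to hide. The period lengthening in this robustly rhythmic mutant is also expected to agree between wheels and motion sensors. We will therefore analyze the existing records whole, with no additional cohort.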